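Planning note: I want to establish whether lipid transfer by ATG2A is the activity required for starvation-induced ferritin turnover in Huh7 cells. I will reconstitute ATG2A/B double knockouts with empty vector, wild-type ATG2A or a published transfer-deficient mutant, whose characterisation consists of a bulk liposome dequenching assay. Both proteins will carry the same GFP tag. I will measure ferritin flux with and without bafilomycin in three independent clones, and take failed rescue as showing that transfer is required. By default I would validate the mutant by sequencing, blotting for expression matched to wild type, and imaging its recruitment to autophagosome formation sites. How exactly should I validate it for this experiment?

We want failed rescue to mean that transfer was lost while everything else still worked. Sequencing, matched expression, a shared tag and three clones deal with the wrong construct, dosage, tag effects and clonal quirks. Recruitment shows that the protein arrives, but says little about what it does there.

Let's put a scale on the job. An autophagosome 0.5 µm across has four leaflets totalling about 3 µm². At 0.65 nm² per lipid, that is five million lipids in roughly ten minutes, or nearly ten thousand per second. Even shared among hundreds of ATG2 molecules, that means tens per second each. Bulk assays, as we recall them, report far slower apparent rates, so their signal may be limited by how often the protein binds or bridges liposomes. Dequenching also reports lipid mixing by fusion. A mutant that simply tethers poorly could therefore look transfer-deficient.

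Could residual transfer mislead us instead? With overexpression, a mutant retaining a tenth of its activity might rescue if present in tenfold excess. That would make a successful rescue ambiguous, but it cannot explain the failure on which we intend to base our claim.

A tethering defect can explain it. ATG2A could reach formation sites through one end or through its partners while failing to engage the opposite membrane. Our blot and images would look normal, ferritin flux would fail, and we would wrongly credit transfer. Lost coupling to ATG9A or WIPI4 could do the same.

So the default leaves a real risk of mistaking a broken bridge for a blocked channel, and we should make two additions before the flux experiments. We compare purified mutant and wild type on the same liposomes, measuring tethering alongside transfer with a dithionite control for fusion. We also confirm comparable ATG9A and WIPI4 binding by GFP pull-down. If transfer alone is lost, failed rescue supports the requirement. Otherwise, we need another mutant.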